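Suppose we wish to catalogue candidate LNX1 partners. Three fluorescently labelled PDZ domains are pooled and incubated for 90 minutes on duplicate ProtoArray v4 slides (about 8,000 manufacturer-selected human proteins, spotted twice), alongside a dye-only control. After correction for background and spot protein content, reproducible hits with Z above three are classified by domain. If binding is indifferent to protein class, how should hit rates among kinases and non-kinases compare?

The first filter on your result is the manufacturer's choice of proteins, which can include far more kinases than a random sample of the proteome would. That would mislead if you compared the kinase share of your hits with their share of the genome. You are asking about hit rates within each class, however, and dividing kinase hits by kinases printed removes the effect. Printing twice as many kinases doubles both the expected hits and the denominator.

Next, each protein has to be expressed, purified and deposited, and the probe has to find it, survive washing and give enough fluorescence to pass the threshold. A class printed in larger amounts could pass more often, as could one that binds the dye. Your protein-content correction and dye-only control address those routes, while duplicate spots and slides remove sporadic artefacts. Very faint spots can still lose true binders, and truncated or misfolded proteins may lack the relevant site. These losses would have to differ substantially between kinases and other proteins to shift the comparison, and nothing you describe indicates that. Pooling loses the identity of the PDZ domain that bound, but it does not favour either class.

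If binding is indifferent to class, you should therefore see about the same hit rate among kinases and non-kinases, with a ratio near one. As an illustration, if 400 of the 8,000 proteins were kinases and 1% of all proteins were hits, you would expect about 4 kinase hits and 76 others, which is 1% of each group. Count each protein once, use the evaluable proteins on the array as your background, and compare the rates with Fisher's exact test, since a few kinase hits either way can arise by chance.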